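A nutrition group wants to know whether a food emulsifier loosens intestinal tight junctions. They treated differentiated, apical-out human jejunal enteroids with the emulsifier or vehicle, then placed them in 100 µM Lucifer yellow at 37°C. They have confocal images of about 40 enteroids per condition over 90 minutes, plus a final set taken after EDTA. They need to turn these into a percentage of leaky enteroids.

Fluorescence inside an enteroid reflects passage between cells plus any transport through them. Let R be interior intensity divided by adjacent bath intensity. In a simple model, dR/dt = k(1 − R) + p, where k describes leakage and p describes inward pumping.

In differentiated basal-out jejunal enteroids, p can be large, probably because apical BCRP pumps Lucifer yellow into the lumen. Healthy lumens then glow, and testing them requires preloading, measuring retention and confirming release with EDTA. That behavior varies between labs and needs checking locally.

These enteroids are apical-out, so their pumps face the bath and p drops out. Starting from an empty interior, R = 1 − exp(−kt). A tight barrier keeps R near zero, while leakage drives it toward one. Ordinary exclusion scoring is therefore correct.

Calculate R at 90 minutes, and verify that vehicle controls stay dark and then fill after EDTA. Place a cutoff between those two populations, and report the percentage above it in each condition.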